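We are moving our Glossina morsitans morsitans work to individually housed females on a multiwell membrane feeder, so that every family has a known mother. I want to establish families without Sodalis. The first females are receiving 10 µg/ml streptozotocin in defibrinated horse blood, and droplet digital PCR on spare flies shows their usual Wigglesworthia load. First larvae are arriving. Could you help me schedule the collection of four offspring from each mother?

Normal droplet counts arise because streptozotocin spares Wigglesworthia, even at doses that atrophy the ovaries, apparently by direct toxicity. At 2.5–20 µg/ml, expect at most one larva per mother in total, so save every pupa now.

Restart with newly emerged females, giving 0.5 µg/ml in every meal, about every 48 hours, throughout breeding. This preserves fecundity while still yielding Sodalis-free offspring. Compare deposition with untreated females through at least the second cycle. Screen offspring by PCR and microaerophilic culture, then intercross cleared families without the drug.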